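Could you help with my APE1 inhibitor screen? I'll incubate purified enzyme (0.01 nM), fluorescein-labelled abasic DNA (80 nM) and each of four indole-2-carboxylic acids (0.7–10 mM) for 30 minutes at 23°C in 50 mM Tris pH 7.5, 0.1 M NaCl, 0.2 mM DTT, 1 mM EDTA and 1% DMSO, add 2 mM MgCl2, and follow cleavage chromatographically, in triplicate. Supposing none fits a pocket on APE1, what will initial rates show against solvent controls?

Your compounds will outnumber APE1 by roughly a hundred million to a billion times, so effects that need no pocket matter. These acids are mostly ionized at pH 7.5, which helps solubility, but flat aromatic compounds can still aggregate at millimolar concentrations in salt. With only 0.01 nM enzyme, a minute aggregated fraction offers enough surface to capture it all. You have no detergent or carrier protein to prevent that, and the 30-minute preincubation favours it.

Acidification could add to this. At pH 7.5, 50 mM Tris contains only about 10 mM free base, so 10 mM free acid would nearly exhaust it and lower the pH by well over a unit. This is minor at 0.7 mM and disappears with neutralized stocks.

Magnesium binding worries me less. EDTA leaves about 1 mM available, and these weakly binding monocarboxylates are unlikely to remove most of it.

I therefore expect initial rates below the solvent controls, falling with dose and differing between compounds, even though none fits a pocket. Aggregation is the likeliest cause and could produce convincing inhibition curves. Neutralize the compounds, check the final pH and solubility (10 mM at 1% DMSO implies a 1 M stock), and run the series with and without about 0.01–0.05% Brij-35 or Triton X-100, with matching controls. Rates should return to near control values with detergent at the correct pH. Light scattering in assay buffer and weaker inhibition with added BSA would support that explanation.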